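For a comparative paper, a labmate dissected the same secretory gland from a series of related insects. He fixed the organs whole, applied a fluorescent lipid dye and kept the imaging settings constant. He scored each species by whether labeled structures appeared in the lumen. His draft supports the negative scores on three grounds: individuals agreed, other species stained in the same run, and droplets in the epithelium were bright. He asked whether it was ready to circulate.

The negative scores are not ready, because all three observations would also be expected if the gland wall excluded dye in those species. Individuals would agree because they share the barrier. Other species would stain because their walls let dye through. Epithelial droplets would shine because dye can reach them without entering the lumen.

He should change those scores to unknown and, above all, repeat the staining on punctured glands. He needs to see retained contents in transmitted light and photograph them near the opening. Puncturing a positive species at the same time checks that the structures tolerate the procedure. Chemical permeabilization is a poor replacement because it can strip out lipid.

If luminal structures now take the lipid dye, the species is positive. Absence requires that exposed contents remain unlabeled, that a chemically different dye agrees, and that differential interference contrast shows nothing resembling the positive species' structures. Mixed findings remain unknown. The revised draft should give all these observations and claim only "no detectable neutral lipid structures", since polar or dispersed lipid could escape detection.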